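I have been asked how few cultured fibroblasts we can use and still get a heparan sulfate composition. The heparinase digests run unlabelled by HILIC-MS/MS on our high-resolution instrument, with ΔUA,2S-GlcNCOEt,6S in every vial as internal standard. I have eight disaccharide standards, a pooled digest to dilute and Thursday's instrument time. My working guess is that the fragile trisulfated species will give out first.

Before tuning for that, I should check ΔUA,2S-GlcNAc,6S, which most resembles my internal standard. The spike stays constant as the digest is diluted, so any background it brings eventually wins. That analyte could need roughly tenfold more material than the rest, though evidence is limited and my lot may differ. I'll start with solvent and replicate spike-only blanks, extracting all eight analytes. Then I'll vary the spike. If the background follows, I'll use the smallest spike giving precise areas and choose a cell number that puts this analyte clearly above those blanks.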